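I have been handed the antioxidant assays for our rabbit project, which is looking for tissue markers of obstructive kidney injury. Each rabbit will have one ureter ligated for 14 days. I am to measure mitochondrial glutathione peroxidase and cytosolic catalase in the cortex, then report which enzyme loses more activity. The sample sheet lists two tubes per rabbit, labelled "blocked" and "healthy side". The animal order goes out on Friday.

Before we order, I should ask what justifies the label "healthy". That kidney takes over filtration and shares a bloodstream with the injured one. Suppose it compensates by raising catalase. I would then report a loss on the blocked side even if nothing had changed there. Suppose instead that an enzyme falls on both sides. I would see similar numbers and discard a useful marker.

In mice, the opposite kidney can have raised antioxidant enzymes and badly impaired mitochondria at the same time. The evidence is narrow, so I will have to find out what rabbits do.

That means adding sham-operated rabbits to the order and harvesting them on day 14 too. I will assay all three kinds of kidney together at matched protein concentration. For each enzyme, I will calculate confidence intervals for blocked minus sham, opposite minus sham, and blocked minus opposite, pairing the last within rabbits. My ranking will use percentage loss against sham.

The second tube gets relabelled "contralateral". It counts as normal for an enzyme only if its interval against sham rules out a change that matters.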